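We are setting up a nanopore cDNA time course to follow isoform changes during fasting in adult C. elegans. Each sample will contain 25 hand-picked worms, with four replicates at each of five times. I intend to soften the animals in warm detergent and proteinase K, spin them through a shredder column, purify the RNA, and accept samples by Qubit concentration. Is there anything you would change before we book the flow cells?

Take out the softening step. RNA can be badly fragmented during that incubation, and neither a shredder nor a bead mill used afterward will restore it. Your Qubit would pass those samples because the amount recovered stays about the same. On the sequencer, oligo(dT)-primed reads would be short and crowded toward 3′ ends, obscuring the isoforms you want to distinguish.

At each harvest, transfer washed, undigested worms straight into 350 µL RLT plus 1% beta-mercaptoethanol with one 5 mm steel bead. Run a TissueLyser immediately, without heat, for two rounds of 2 minutes at 20–30 Hz, turning the rack between rounds. Clear the lysate for 3 minutes at top speed and hold the supernatant at −80°C. Once the series is complete, thaw, add one volume of 70% ethanol, and proceed with RNeasy purification.

These settings are provisional, so rehearse with triplicate spare pools. Alongside concentration, look for sharp ribosomal peaks and an RNA Quality Number of 8 or higher by capillary electrophoresis. If carcasses survive, extend the milling or use smaller beads.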